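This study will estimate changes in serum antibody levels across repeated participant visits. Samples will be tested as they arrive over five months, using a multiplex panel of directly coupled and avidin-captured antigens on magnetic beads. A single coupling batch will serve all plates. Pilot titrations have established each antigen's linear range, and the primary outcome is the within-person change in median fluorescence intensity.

The usual first choice would be to refrigerate the batch and scale each plate to a control. We will not rely on this, because less stable antigens, particularly biotinylated ones on avidin, can drift over weeks at 4°C. Some signals rise while others fall, so a common multiplier would leave artifacts resembling changes within participants. Our main safeguard will be freezing single-use aliquots on the day of preparation.

1. Once coupled, loaded and blocked, each region will be suspended in PBS (pH 7.4) containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Glycerol is unnecessary.
2. Regions will be counted and dispensed separately, with spares. At 500 beads per well plus 25% excess, a 96-well run requires 60,000 per region. We will aim to read at least 30 per region per well.
3. Aliquots will go immediately into dark storage at −80°C, except one per region held at 4°C.
4. At 24 hours, a thawed set and the refrigerated set will be tested against a triplicate dilution series of serum positive for every antigen. We will require overlapping curves and a between-condition CV (100 × standard deviation / mean) generally under 10%, similar to replicate variation. Any antigen that fails will be coupled fresh in smaller batches.
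5. Each run will use newly thawed aliquots, resuspended and pooled. Leftovers will not be refrozen, since repeated cycles are untested.
6. Every plate will carry freshly thawed control serum. Signals will be charted per antigen within the linear range, and shifts in either direction investigated before participant changes are interpreted. Replacement batches will be run alongside the current one.

Storage will be capped at six months frozen or one month refrigerated. These limits reflect one laboratory's experience, and direct evidence covers only brief freezing of viral antigens. Steps 4 and 6 will verify performance for our panel.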